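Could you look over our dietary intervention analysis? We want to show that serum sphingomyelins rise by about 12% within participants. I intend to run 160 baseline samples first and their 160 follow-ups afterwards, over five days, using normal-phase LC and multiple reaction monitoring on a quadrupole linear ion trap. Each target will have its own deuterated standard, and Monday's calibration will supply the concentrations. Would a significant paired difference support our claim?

It would not with that sequence, because visit is tied to injection day. Slopes in these assays are generally stable, but in large batches they can drift, most often for sphingolipids, and matching deuterated standards do not guarantee protection. A 12% rise in response ratio after Monday could supply your entire effect.

1. Extract each participant's two samples on the same plate and inject them side by side, randomizing which goes first.
2. Give every 96-well plate at least one calibration series, with the series evenly spaced through the week.
3. Distribute six aliquots of pooled serum through each plate as quality controls.
4. For each target, plot slopes and control area ratios against injection order.

If only the slopes change, inspect the calibrators, since recalibrating could add error. If neither changes beyond replicate scatter, one curve serves those plates on that instrument. If they change together, calculate each concentration from the curve closest in the sequence. Run your paired test on the resulting concentrations, and base the claim on that.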